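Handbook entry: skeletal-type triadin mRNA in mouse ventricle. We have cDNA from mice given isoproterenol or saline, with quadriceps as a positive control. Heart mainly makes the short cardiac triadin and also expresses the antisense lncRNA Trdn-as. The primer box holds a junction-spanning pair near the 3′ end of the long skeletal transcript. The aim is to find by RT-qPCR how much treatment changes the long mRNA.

1. Put the forward primer upstream of the Trdn-as promoter, reading in the Trdn direction. That promoter also drives a sense non-coding RNA whose unannotated first exon splices onto the remaining Trdn exons. The stock pair counts this RNA as long mRNA, inflating the baseline and probably understating induction.
2. Amplify from the last shared sequence, around exon 8, into skeletal-specific exons 9–10, excluding the cardiac-specific end. The short isoform lacks this junction. Check positions on the map, because exon numbering varies.
3. Require a spliced product, because antisense transcription reaches exon 8.
4. Run both pairs on equal inputs and calculate Q = E^(Cq of quadriceps − Cq of ventricle) for each, where E is the amplification factor per cycle. A much larger distal Q suggests internal initiation, which 5′ RACE can confirm. The bias has not been quantified, and melt curves cannot reveal it because both RNAs give the same distal product.
5. Obtain long-range PCR or western blot evidence before reporting TRISK95, because the upstream junction can also detect TRISK51.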